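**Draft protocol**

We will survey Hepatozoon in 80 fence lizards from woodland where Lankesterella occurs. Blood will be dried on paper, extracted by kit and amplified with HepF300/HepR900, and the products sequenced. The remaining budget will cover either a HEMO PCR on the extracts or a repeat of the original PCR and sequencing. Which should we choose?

**Comments**

The draft infers a mixture's membership from one selective step. Such steps lose the same members each time. In selections for RNA switches, molecules that fold over their docking sequence keep missing the capture strand, even if they are excellent switches. Here, repeating the PCR risks missing the same infections twice and confirming an underestimate.

Specifically, HepF300/HepR900 favour eimeriorinids over Hepatozoon, their intended target, so co-infected lizards can yield clean Lankesterella traces. Choose HEMO.

1. Record each eimeriorinid read as that genus present, Hepatozoon undetermined.
2. Retest those extracts with the hemogregarine-specific HEMO pair.
3. Count verified positives, and enter "not detected" for these animals only when that test is negative.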